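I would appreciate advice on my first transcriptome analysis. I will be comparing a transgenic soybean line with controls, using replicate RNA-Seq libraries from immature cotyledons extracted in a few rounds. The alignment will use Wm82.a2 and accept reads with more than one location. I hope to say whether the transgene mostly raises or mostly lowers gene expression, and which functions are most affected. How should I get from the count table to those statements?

Most people would filter on significance, fold change and abundance, collapse splice variants, and count what is left. In your kind of data, dozens of ribosomal DNA (rDNA) segments annotated as ordinary genes can survive all of that, nearly all pointing the same way. They can be a quarter to a third of the models that are lower in the transgenic line, exaggerating that total and skewing your functional percentages. Run the filters, then continue as follows.

1. Search the sequence of every hit against known rRNAs from the nucleus, chloroplast and mitochondrion, and look over weak or partial matches yourself. This step makes the biggest difference. Should nothing match, carry on with your normal interpretation.

2. Tally the rDNA models apart from everything else. Give ribosomal protein genes a different category, as they are transcribed into real mRNAs and can go the other way.

3. For each library, divide the number of rRNA-matching reads by the total number of reads. Count a read only once, even if it has many alignments.

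4. Display those fractions by group and extraction round, and examine any unusual library. If they vary with the round inside a group, suspect handling.

5. If they vary with the group, run an independent assay before describing the difference as technical or biological. Extract new RNA from transgenic and control material side by side, and measure its rRNA without poly(A) selection or rRNA depletion.

6. If the fractions are unequal, start by trying a rerun with the rDNA models removed ahead of normalization. They will be gone from the list, though whether the other genes are better estimated is unsettled.

7. Make a table of higher and lower totals, once with the rDNA models and once without. Present both, and base your statements about direction and function of mRNA changes on the version without them.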